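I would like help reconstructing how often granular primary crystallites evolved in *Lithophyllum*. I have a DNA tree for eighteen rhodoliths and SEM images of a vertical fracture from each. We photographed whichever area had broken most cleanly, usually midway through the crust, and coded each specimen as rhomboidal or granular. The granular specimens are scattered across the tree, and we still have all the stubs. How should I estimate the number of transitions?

Codes like yours come from whichever tissue a clean break exposes, and midway through a crust that is usually perithallus. Its primary crystallites often appear ragged or granular even when the same plant has regular rhomboids in its hypothallus. Your scattered granular tips could therefore reflect where the images were taken, and a reconstruction would count them as evolutionary changes. Rescoring matters more than your choice of model.

1. Label every existing score by tissue, and set aside those from perithallus.
2. Scan each stub at low magnification for the primary hypothallus, which grew directly on the substrate. Where it is lost or damaged, find a buried conceptacle and look near its pore canal for prostrate cells covering the roof. These form a secondary hypothallus.
3. Magnify the boundaries between neighboring hypothallial filaments. Read the outermost wall layer, where crystallites parallel the membrane, leaving out the radial secondary rods and granular lumen lining.
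4. Seek thin, closely packed rhomboids roughly 0.3–0.4 µm wide, sometimes in stacks. Use face-on views, since plate edges mimic rods, and confirm the shape in several cells.
5. Where there is no hypothallus, inspect epithallial and meristem side walls. These only occasionally give clear rhomboids, so enter irregular grains alone as undetermined.
6. Build the matrix from hypothallial scores, treating other specimens as missing data and listing their observations separately.
7. If both states remain, count the minimum changes by parsimony. If all scored tips are rhomboidal, these data show no origin of a granular type.

The tissue preference rests on qualitative observations of limited material, mostly secondary hypothallus, and other labs report mixed results. Check it by imaging both tissues in several of your sequenced rhodoliths. Any outgroup genera need sequenced references examined in the same tissue, because published schemes use epithallial and meristem walls, and hypothallial rhomboids may occur outside the Lithophylloideae.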